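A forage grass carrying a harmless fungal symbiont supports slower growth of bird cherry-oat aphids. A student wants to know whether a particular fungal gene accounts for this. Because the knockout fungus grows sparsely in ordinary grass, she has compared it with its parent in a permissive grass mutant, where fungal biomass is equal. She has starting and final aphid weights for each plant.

Growth is roughly intake multiplied by conversion efficiency, so halving either gives about the same weight gain. A host mutation may change which factor falls. Equal growth therefore establishes neither an inactive gene nor a representative host.

Two unknowns require further observations. Estimate intake from electrically recorded phloem feeding time, and test lasting harm by measuring growth after transfer to fungus-free ordinary grass. Cover both fungi and fungus-free controls in both grasses.

Reduced feeding with recovery implies deterrence, while sustained feeding without recovery suggests toxicity. Other outcomes decide nothing. The gene is dispensable as a trigger if the knockout recreates the parent's mechanism in ordinary grass.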